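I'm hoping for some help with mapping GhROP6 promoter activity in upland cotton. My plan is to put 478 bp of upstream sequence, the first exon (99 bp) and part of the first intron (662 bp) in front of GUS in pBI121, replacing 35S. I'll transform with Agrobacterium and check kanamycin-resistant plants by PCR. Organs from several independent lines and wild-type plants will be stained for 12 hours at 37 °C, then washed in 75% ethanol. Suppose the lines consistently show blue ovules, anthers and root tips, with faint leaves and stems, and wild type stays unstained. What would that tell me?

Blue staining shows where active GUS accumulates, so the question is whether the pattern can be attributed to the inserted fragment. Endogenous GUS-like activity is a fair concern in reproductive tissues, especially over 12 hours, but it would also appear in wild-type organs stained alongside, and these are blank. Insertion-site effects would not give the same pattern in independent lines, and residual Agrobacterium is similarly unlikely to reproduce it in the organs of established plants.

The construct also deserves thought. A partial first intron retains its splice donor but lacks its normal acceptor, and any start codon in the exon or unspliced intron could interfere with GUS translation. This could weaken or abolish the signal. However, consistent staining shows that functional enzyme is being made. Creating this whole pattern would require strongly organ-specific processing of the transcript, which is less likely than a general reduction in output. The junction can be checked by 5′ RACE if the transcript's structure matters.

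Finally, substrate enters mature leaves and stems less readily than root tips, and residual chlorophyll can mask pale blue. Small, densely packed cells also look darker. These effects could exaggerate the contrast, so faint staining should not be read as absence or converted into a fold difference. They would not undermine the positive sites. Cut, well-cleared tissue or a fluorometric GUS assay would refine the comparison.

The result would show that this roughly 1.2 kb GhROP6 fragment is sufficient to drive expression in cotton, preferentially in ovules, anthers and root tips, with weaker apparent activity in leaves and stems. That activity belongs to the upstream, exon and intron sequences together, so it cannot be assigned to the 478 bp alone. It is a reasonable guide to native GhROP6 expression, which RT-qPCR on the same organs could confirm.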